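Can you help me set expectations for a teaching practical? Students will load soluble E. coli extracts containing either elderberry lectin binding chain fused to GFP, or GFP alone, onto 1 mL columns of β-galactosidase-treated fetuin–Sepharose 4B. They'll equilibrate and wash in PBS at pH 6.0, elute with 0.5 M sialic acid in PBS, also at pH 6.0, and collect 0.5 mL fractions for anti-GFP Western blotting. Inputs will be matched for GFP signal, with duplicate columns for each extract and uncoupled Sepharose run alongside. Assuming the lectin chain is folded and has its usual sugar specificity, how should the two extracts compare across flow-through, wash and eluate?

The lectin–GFP should be retained on the fetuin column and appear in the sialic acid eluate, while GFP alone should run straight through.

For GFP alone, expect a strong band in the flow-through and first washes, fading to little or nothing before elution. For the fusion, expect a weaker flow-through band, little in the late washes, and a return of signal after about one column volume of eluent, roughly from the second fraction onwards. Free sialic acid is a weak competitor compared with the lectin's full ligand, so that peak may be broad and recovery incomplete. On uncoupled Sepharose, both proteins should be mainly in the flow-through and washes, although weak recognition of the galactose in agarose may make the fusion trail a little.

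The reason for retention is that the usual elderberry lectin, SNA, recognises sialic acid linked α2,6 to galactose or N-acetylgalactosamine, and fetuin carries plenty of α2,6-sialylated galactose. β-Galactosidase removes only exposed terminal galactose. It cannot reach residues capped by sialic acid, so the binding sites survive the treatment. GFP has no affinity for these glycans.

With so much of an acidic sugar in the eluent, it is natural to ask whether a fall in pH could release the protein instead of competition. That would require the eluent to be more acidic than the wash, and yours are both at pH 6.0. The column therefore sees no pH step, and any fusion that stays bound through the wash has already tolerated that pH. Making the eluent to that specification simply means titrating it after the sialic acid has dissolved.

On the blots, students should see GFP at about 27 kDa and the fusion at roughly 60 kDa. The comparison to emphasise is the fusion band reappearing in the fetuin eluate, with no corresponding GFP peak.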